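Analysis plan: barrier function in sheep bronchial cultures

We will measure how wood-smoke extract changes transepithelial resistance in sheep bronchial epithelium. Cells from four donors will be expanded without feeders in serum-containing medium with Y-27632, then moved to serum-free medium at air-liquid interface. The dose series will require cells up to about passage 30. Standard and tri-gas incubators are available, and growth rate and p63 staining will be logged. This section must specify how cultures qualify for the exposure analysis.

Cultures will qualify by differentiating at the passage used for exposure, because normal growth and p63 do not prove that they can. Pig airway cells expanded this way at ambient oxygen can look healthy to about passage 30, yet disintegrate within about two weeks at air-liquid interface. Expansion at 2% O₂ protects them, for unknown reasons. In sheep this is only a risk, and the benefit cannot be assumed, so we will run both oxygen levels.

1. Split each isolate at once between 2% and ambient O₂, both at 5% CO₂ and 37 °C with 10 µM Y-27632. Bank early vials.
2. Differentiate both arms at passage 2 and at the exposure passage, at ambient oxygen, with and without inhibitor.
3. Follow detachment and resistance for 21 days, then stain for cilia and mucins. Compare arms within each donor.

We will use a condition whose unexposed late cultures stay intact, hold resistance and make cilia and mucins, choosing ambient expansion if both qualify. If early cultures also fail, we will troubleshoot differentiation. If only early cultures qualify, exposures will use early stocks.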